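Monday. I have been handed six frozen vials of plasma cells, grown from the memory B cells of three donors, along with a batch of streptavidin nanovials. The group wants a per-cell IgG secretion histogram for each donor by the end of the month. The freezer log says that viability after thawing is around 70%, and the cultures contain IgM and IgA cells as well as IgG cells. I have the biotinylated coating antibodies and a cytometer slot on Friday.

The standard move would be to load on ice and trust the cold, but cold only slows secretion. Whatever IgG escapes in that crowded tube can settle on any nanovial, and I cannot wash it back off. My non-secretors would creep up the histogram. I need free anti-IgG waiting in the liquid before the cells and nanovials are combined.

I will coat with the capture antibody plus anti-CD27, a sensible first anchor for cultured B cells. After thawing, I will run a density gradient to lose the dead material, wash, and put the cells on ice.

Each sample will be 250,000 cells in 50 µL. The essential addition is 5 µL containing 1.4 µg of anti-IgG, for about 25 µg/mL. I must not grab the biotinylated stock, which could bind the nanovials themselves.

With that still present, I will pipette the cells throughout a pellet of 350,000 nanovials for 30 seconds on ice. They then get 1 mL of cold medium lacking biotin and an undisturbed hour on ice.

The blocker has to go before anything warms up, or I will suppress my own readout. That means two cold 1 mL rinses over a 20 µm strainer, a 2 mL flush of the inverted strainer into a buffer-coated tube, and five minutes at 300 × g and 4 °C.

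Secretion gets 30 minutes in fresh, warm medium at 37 °C, turning at 10 rpm. More time risks squashing the top of the histogram through saturation, so I would want a time course first. Staining for IgG and surface IgM and IgA happens on ice.

I do not know how much blocking helps thawed cells, so Friday is a pilot with and without it. I want IgM, IgA and empty nanovials to move toward cell-free ones while the bright peak stays put. I can gate at the negative cells' 90th percentile, remembering that 10% of them will pass.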